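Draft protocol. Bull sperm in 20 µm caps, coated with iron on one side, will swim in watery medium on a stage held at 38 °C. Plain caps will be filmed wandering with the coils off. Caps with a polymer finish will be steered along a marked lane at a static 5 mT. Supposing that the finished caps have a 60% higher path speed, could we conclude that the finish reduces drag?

Comments. Temperature is the usual worry with sperm speeds, but both groups share a regulated stage.

What they don't share is freedom to turn. A flexible propeller takes its shape partly from the forces at its base, so holding that base differently can change the propulsion itself.

Here the field restrains the head, through its cap, in the polymer group alone. In this system a static 5–10 mT field can raise speed about 1.6-fold without changing beat frequency, probably because limiting the head's side-to-side swing alters the tail's waveform. The factor rests on limited evidence, but it could account for your whole difference, and a useless finish would get the credit. You can only judge the finish at matched fields, so please revise as follows.

1. Film both kinds of cap at zero and at 5 mT, for three seconds at about 500 frames per second.
2. Smooth positions over 0.1 seconds to obtain path speed.
3. Measure beat frequency from tail curvature, and divide speed by it to obtain distance per beat.
4. Compare plain and finished caps on both measures within each field setting.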